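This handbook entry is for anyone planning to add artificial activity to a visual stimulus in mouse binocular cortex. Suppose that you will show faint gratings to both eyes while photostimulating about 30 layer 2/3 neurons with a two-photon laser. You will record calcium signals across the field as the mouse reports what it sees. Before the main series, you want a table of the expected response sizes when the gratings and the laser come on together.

Most people would begin by adding the laser and grating responses, then trimming every cell by the same amount to allow for inhibition. In layer 2/3 barrel cortex of mice performing a task, that misjudges the targets best driven by the stimulus. During bilateral whisker deflection, contralateral-preferring targets average the whole sum, whereas untuned and ipsilateral-preferring targets end up about 0.1 ΔF/F below it. Whether visual cortex follows suit is unsettled, so start from that expectation and test it as follows.

1. Schedule a few pilot sessions with about 15% each of laser-only, binocular-only, combined and blank trials, plus 40% single-eye trials. Randomise the order so that drift affects all conditions alike.

2. Fix one response window and identify the targets that respond to the laser alone. Aiming at a cell does not guarantee activating it.

3. Before any averaging, divide those targets into contralateral-preferring, ipsilateral-preferring and untuned groups, using a rank-sum test between the eyes at p < 0.05. Take most care here, because a large untuned group can swamp a small one that adds fully. Record each cell's grating response too, since a cell with no eye preference may still be strongly driven.

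4. Compute each group's shortfall, D = P + S − C, from its mean laser-only (P), binocular-only (S) and combined (C) responses. The barrel pattern would show as D near zero in well-driven targets and positive in the rest.

5. Do this at your working power and one lower power, to learn whether D depends on P.

6. Compare combined and grating-only responses in untargeted cells, which need their own correction. Whisker-responsive neighbours in barrel cortex give up about a fifth of their sensory response, and more where activated targets cluster.

7. Fill in the table, using measured group values wherever the pilot departs from the pattern. Where it agrees, enter a reduced response for neighbours, P + S − D with your own D for the poorly driven target groups, and an untrimmed P + S for well-driven targets.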